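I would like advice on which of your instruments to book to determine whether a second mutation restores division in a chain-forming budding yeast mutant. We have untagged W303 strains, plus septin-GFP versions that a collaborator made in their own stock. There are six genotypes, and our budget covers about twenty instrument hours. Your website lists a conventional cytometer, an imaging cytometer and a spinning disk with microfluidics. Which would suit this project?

Book the conventional cytometer first, then confirm the key genotypes on the spinning disk. DNA content shows rescue cheaply across all six, while movies show whether septins split, clear or persist at individual necks. You need both, since septins can clear without the cell completing division.

- Spend about five hours on cytometry of the untagged strains. Release from alpha factor (if MATa), re-add it after budding, fix every 20 to 30 minutes for three hours, and stain with SYTOX Green after RNase. Run two replicates. Rescue should restore the 1C peak. Sonicate identically and don't gate out doublets, which include your chains.
- Spend about twelve hours on the spinning disk, comparing wild type, the chain-forming mutant and the double mutant. Image every three to four minutes at low power, in chambers roomy enough for chains.
- Keep three hours for setup and repeats.

Before booking movies, check by cytometry that the tagged and untagged strains behave alike. Septin tags can alter division, and standard W303 carries a defective bud4 allele that affects septin ring stability and that some labs have repaired, so ask your collaborator which they used. Repair can weaken some rescues, at least when mitotic exit signalling is impaired. If the sets differ, test the key genotypes with both alleles, and combine movies and DNA profiles only from strains with the same one.

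Also digest fixed cells with Zymolyase and count chains on your own microscope. Chains that fall apart indicate a separation defect, while persistent ones suggest failed cytokinesis.

The imaging cytometer is the better first choice if the strains won't synchronize, because it can score chain length in thousands of objects.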